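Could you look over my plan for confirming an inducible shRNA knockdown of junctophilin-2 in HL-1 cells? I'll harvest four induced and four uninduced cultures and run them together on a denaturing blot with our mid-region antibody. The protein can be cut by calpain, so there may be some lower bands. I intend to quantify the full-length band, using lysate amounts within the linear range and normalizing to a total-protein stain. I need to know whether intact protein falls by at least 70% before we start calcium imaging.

A band's intensity arises from the amount of that form in the lane and the signal each molecule yields after transfer and probing. For purified junctophilin-2 and its calpain fragments, that yield can differ greatly even among forms containing the whole epitope. If you wanted percent cleavage, I would ask you to compare a blotted digest with a Coomassie stain first.

Your comparison uses the full-length form in every lane, however. Its signal per molecule appears in both the numerator and the denominator and drops out, so your design answers your question.

1. Harvest all eight cultures identically, with protease inhibitors, and alternate induced and uninduced samples across the gel.
2. Measure each full-length band above background and divide by its lane's total-protein signal. Leave the lower bands out.
3. Calculate percent knockdown as 100 × (1 − induced mean / uninduced mean), and show the individual cultures alongside it.

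If the reduction consistently reaches your 70% threshold, go ahead with the calcium imaging.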